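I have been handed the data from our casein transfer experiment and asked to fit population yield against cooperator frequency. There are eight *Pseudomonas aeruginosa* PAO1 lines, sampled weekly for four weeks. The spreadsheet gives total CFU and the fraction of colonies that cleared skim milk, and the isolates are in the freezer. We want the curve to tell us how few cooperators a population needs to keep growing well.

Most people would put the halo-positive fraction straight on the x-axis. That could inflate my threshold, because rpoS mutants clear milk yet rely on others' secreted aminopeptidase, and may make up a quarter of a population.

I'll first patch the isolates, with wild-type and rpoS controls, onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source. Halo formers growing marginally or not at all after 24 hours at 37°C leave my cooperator count. This proxy has had little validation, so I'll check representatives of both outcomes on casein, alone and in competition, before fitting.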